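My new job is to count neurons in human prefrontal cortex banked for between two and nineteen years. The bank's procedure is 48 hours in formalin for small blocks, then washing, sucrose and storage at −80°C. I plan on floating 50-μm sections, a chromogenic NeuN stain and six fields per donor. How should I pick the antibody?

I'll be inferring numbers from one recognition site in samples of very different ages. If something progressively conceals that site, older samples will look emptier. A mutant bacterial surface protein can likewise be in place yet unstainable, probably because its altered fold hides the sites.

For NeuN, years in formalin may do the concealing. Antibody ab177487 can fail from five years, whereas ab104224 at 1:5,000 can last to twenty. Iba1 and Nissl can fade too, while GFAP can rise. Findings vary among labs, so with a wet archive I'd check both antibodies.

But continued crosslinking needs continued exposure to fixative. These blocks each had 48 hours, and spent their years frozen. Banking time therefore adds no fixation time.

I'll use whichever NeuN antibody we already run on briefly fixed human cortex, at its usual dilution, with our ordinary controls and one development time throughout.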